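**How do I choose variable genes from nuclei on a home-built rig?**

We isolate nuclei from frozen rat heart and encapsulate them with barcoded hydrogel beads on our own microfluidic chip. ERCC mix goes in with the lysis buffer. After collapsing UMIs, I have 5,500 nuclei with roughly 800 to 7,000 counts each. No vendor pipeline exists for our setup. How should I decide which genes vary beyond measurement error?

Your rig still counts individual molecules captured in droplets, so you can calculate the expected noise directly. For endogenous genes, it is close to Poisson once each droplet's total is taken into account.

Above all, avoid fitting variance = μ + φμ² to your ERCCs, where μ is the mean count. They can be considerably noisier than native RNA. Borrowing a needless φ of 0.1 would triple the baseline for a gene averaging twenty counts. A fit to raw rat counts also runs high, since it takes in both depth differences and the biology you want.

1. Take out every ERCC row.
2. Add up the remaining UMIs in each of your n nuclei, giving N_i.
3. Divide each gene's counts k_i by those totals to get X_i = k_i/N_i. Do not log-transform.
4. Find the pooled mean, M = Σk_i/ΣN_i.
5. Find the depth-weighted variance, V = ΣN_i(X_i − M)²/(n − 1).
6. Score each gene by V/M. Pure sampling gives about one, with no zero-inflation term needed.
7. Generate many artificial datasets from Poisson(N_i × M) and rescore them. Compare real with simulated scores to get p-values, then apply Benjamini-Hochberg correction.
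8. See whether abundant hits also beat 1 + 0.01μ, as a little technical excess may remain. Favour large effects, because many genes in heart tissue will be significant.

The control evidence is thin and results differ between labs, so validate this on your chip. Graph V against M with both axes logarithmic. Low expressers should fall along the identity line, with a growing excess at higher expression that you should not fit away. Better still, encapsulate a uniform solution of heart RNA, where nearly all rat genes should land on the line. High-lying ERCCs are no reason to move it. That control cannot capture differences in how nuclei lyse, so some excess in your samples could still be technical.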